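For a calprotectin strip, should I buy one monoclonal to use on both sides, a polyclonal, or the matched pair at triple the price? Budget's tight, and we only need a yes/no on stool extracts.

Buy the matched pair, ideally one already shown to work in lateral flow with stool extracts. At roughly 0.5 to 1 µg of antibody per strip, a milligram of each goes a long way, and one failed round of development could cost more than you saved. Ask for trial sizes, and check that the pair recognises native S100A8/A9 complex.

A single monoclonal needs at least two copies of its epitope on the target. Calprotectin is a heterodimer that forms tetramers in the presence of calcium, so some clones do work on both sides, but the signal then depends on how the protein assembles in your extract. I'd only take that route if the supplier has data showing that clone pairing with itself. Even then, excess conjugate may cover the epitopes needed for capture. This varies between assays, so you'd need to titrate antibody loading and conjugate amount together, both up and down.

If the pair really is unaffordable, an affinity-purified polyclonal raised against the native complex is the better economy. It can serve on both sides, and calprotectin is abundant enough that sensitivity should be adequate. The drawbacks are more risk of background and having to reset the cutoff with each lot, so buy enough for the whole project.

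Even for a yes/no result, the hard part is making the line appear at the right concentration. The usual adult cutoff of 50 µg/g becomes about 1 µg/mL in a 1:50 extract, which is far more than a strip needs. Start with a further 1:10 to 1:100 dilution in running buffer, capture antibody at 1 mg/mL and 1 µL/cm, and about 10 µg of detector per mL of OD 1 gold. Try the pair both ways round, then adjust the dilution until the line just appears at your cutoff, keeping the extraction buffer and reading time fixed.

Before making a large batch, run 20 or so extracts with known ELISA values, including several near the cutoff and one in the thousands of µg/g. That last one checks for the hook effect, which can make your most inflamed samples look negative.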